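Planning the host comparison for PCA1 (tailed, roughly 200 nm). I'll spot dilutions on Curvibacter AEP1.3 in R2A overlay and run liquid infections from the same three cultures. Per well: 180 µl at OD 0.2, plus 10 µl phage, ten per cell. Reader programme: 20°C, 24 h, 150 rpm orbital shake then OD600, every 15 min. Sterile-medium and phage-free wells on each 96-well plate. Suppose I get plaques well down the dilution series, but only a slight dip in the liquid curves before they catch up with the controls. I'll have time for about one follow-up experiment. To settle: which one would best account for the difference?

I'll compare adsorption to agar-grown and broth-grown cells, matched for density in the same medium, by titrating free phage over time against a cell-free control.

Plaques at high dilution show that the phage replicates on this host. A slight dip at ten phage per cell suggests that most broth cells escape, perhaps because receptor expression depends on surface growth. Could shaking prevent attachment? At 150 rpm, a 200 nm phage and its neighbouring cell move with the same fluid, and shear is far too weak to separate them, so a static repeat would waste my follow-up. Poorer binding to broth cells would implicate receptor availability, while equal binding would point to a later block.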